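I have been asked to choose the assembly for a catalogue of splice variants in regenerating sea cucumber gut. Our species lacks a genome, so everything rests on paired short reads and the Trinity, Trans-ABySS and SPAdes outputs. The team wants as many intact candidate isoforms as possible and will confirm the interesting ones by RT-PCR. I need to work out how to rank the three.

Read-based scores reward different properties, so trusting one would largely preselect my winner. RSEM-EVAL tracks completeness, with a size penalty too weak to reliably exclude duplicates or false joins. TransRate can prefer lean but fragmented output. Others report both agreement and reversal, so I will check both here, matching reads and length cutoffs.

I will then weigh proteins recovered nearly whole by single contigs against duplicated BUSCOs and uncovered bases. For isoform discovery I can accept extra redundancy, especially where it brings more full-length genes. I will report both scores with that choice.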